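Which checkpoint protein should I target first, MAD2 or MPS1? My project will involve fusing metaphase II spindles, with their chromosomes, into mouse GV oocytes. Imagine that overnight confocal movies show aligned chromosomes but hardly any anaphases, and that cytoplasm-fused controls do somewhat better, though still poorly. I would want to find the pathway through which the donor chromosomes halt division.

Hold off on both. These germinal-vesicle transfers mostly arrest when imaged live, and leaving out the imaging removes the block, so you could end up dissecting a microscope-dependent failure. Your struggling controls would be a warning, and filming them identically doesn't ensure that they suffer equally.

Set aside reporter-injected transfers and controls to mature unfilmed. When the overnight movie finishes, count polar bodies in every group and check segregation with spreads. Order checkpoint reagents for this question only if the transfers still fall behind their controls without ever being filmed.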